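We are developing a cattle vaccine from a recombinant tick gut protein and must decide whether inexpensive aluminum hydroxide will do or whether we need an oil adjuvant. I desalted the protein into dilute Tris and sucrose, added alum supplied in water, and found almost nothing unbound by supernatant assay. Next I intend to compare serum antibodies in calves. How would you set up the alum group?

Put salt back first. Nearly salt-free alum can bind protein completely yet raise weak responses, which could push you toward oil unnecessarily. Aim for 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8 after adding the alum. Recheck solubility, epitopes and adsorption, accepting roughly three quarters bound. Choose by calf antibody responses across about three antigen doses at constant aluminum. The evidence comes from one antigen in mice, so keep your present recipe alongside as a check if you can. With only one alum group, use the salted recipe.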